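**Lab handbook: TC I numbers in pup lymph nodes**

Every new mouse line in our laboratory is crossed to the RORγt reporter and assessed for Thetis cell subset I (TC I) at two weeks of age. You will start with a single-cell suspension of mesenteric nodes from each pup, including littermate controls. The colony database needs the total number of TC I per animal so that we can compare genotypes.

The rule that matters most is to leave RORγt out of the gating hierarchy. TC I express it so faintly that insisting on reporter signal costs you nearly half the population. Cre-based RORγt fate mapping fails to mark most of those cells, and antibody staining is unlikely to help with so little protein.

1. Note what fraction of each suspension you stain and how many counting beads you add. Both are needed for absolute numbers.
2. Prepare an NCAM1 fluorescence-minus-one tube and cells from a mouse lacking the reporter, to define background in those channels.
3. Gate live singlets and then CD45+ events to isolate leukocytes.
4. Reject anything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, or high for Siglec-F. This clears unrelated lymphoid and myeloid cells.
5. Select CXCR6− events, which leaves lymphoid tissue inducer cells behind.
6. Select MHCII-high events across the full range of reporter intensity. Overlay reporter-positive TC I to see where the MHCII boundary belongs.
7. Select NCAM1+ events using the control tube, to separate TC I from conventional dendritic cells. This whole gate is your population. Other markers serve poorly, since PRDM16 is low or absent, CD11c is variable and AIRE is shared with TC III.
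8. Calculate total TC I = gated events × (beads added ÷ beads acquired) ÷ fraction stained.
9. Inspect the reporter inside the gate. Controls should be roughly 50–60% positive, and near-total positivity points to a forgotten RORγt gate.
10. Enter the total and both reporter fractions for each pup. Never substitute twice the positive count, as a mutation may affect RORγt levels alone.

Our expectation for the negative fraction comes from just one reporter at this age and site. For other ages, other tissues or inflamed animals, first verify the reporter-negative cells through AIRE expression or, better, sorting and sequencing. Continue using RORγt gates for TC II–IV, and for comparisons with published TC I counts, where you should label the result "RORγt+ TC I".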